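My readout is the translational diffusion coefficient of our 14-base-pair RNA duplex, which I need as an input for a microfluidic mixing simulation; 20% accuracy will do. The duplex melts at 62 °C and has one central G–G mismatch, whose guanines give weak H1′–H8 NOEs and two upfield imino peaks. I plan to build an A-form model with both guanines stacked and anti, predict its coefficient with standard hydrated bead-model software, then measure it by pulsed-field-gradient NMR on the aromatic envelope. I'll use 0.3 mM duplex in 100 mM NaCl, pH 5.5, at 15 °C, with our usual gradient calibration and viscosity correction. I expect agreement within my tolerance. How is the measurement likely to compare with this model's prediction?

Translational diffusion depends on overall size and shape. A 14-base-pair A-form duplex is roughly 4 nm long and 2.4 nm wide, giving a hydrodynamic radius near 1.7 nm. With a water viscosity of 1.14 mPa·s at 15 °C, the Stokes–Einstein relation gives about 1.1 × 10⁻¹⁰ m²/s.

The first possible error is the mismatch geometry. G–G pairs often alternate between syn–anti and anti–syn, and the resulting broadening can hide the strong NOE of a syn base. The anti–anti model may thus be locally wrong despite the weak cross peaks. The relevant test is how far such an error could move the hydrodynamic radius.

For the coefficient to fall by 20%, that radius must grow by 25%, from 1.7 to about 2.1 nm, which nearly doubles the equivalent hydrodynamic volume. Rotating one stacked base about its glycosidic bond adds no mass and leaves the length and width almost unchanged. Its effect should be a few percent at most.

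The conditions also favour a single intact duplex. The sample is 47 °C below its melting temperature, and extensive association of these negatively charged helices is improbable at 0.3 mM in 100 mM NaCl without divalent ions. Carbon-bound aromatic protons do not exchange with water during the diffusion delay, while gradient strength and viscosity are already accounted for.

The measured value should be near 1.1 × 10⁻¹⁰ m²/s and match the bead model within the required tolerance, whichever geometry the mismatch adopts. The work can proceed unchanged.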